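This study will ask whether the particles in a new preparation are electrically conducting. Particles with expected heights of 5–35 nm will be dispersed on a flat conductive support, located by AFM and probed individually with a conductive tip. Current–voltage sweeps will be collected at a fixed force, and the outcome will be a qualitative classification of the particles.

Current alone will not count as a positive result. On some setups, insulators are indistinguishable from conductors below tip heights of around 20 nm, far exceeding tunnelling distances. If leakage between tip and support is responsible, that current need not cross the particle at all. Since the limit differs among laboratories and can be much smaller, we will determine ours.

Insulating and conducting reference particles, spanning and exceeding the sample's heights, will be measured with the same tip, force and support. Sweeps on bare support will bracket each series, confirming the tip and marking the maximum measurable conductance.

Every sweep will be stored with the contacting tip's height above the support. We will plot slope near zero bias against this height and set the cutoff where the insulator settles at the noise while the conductor remains high. Particles taller than 20 nm will face the same criterion.

Only sweeps above the cutoff will enter the classification. If none qualifies, we will report the particles' conduction as unresolved.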